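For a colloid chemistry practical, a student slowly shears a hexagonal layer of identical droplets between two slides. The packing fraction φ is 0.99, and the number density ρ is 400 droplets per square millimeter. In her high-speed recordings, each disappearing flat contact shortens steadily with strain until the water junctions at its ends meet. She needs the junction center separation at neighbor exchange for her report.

When can assuming that junctions touch underestimate this separation?

It does so when contacts collapse abruptly with about one junction width still flat, as can happen in dense, confined emulsions even without adhesion.

Does that apply to her layer?

It does not. Her recordings follow contacts smoothly all the way to touching, so there is no early collapse to account for.

What should she report?

She should use the standard result for ordered, identical droplets, ℓ ≈ 2.0√((1−φ)/ρ). This gives 2.0√(0.01/400) mm, or about 10 µm.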